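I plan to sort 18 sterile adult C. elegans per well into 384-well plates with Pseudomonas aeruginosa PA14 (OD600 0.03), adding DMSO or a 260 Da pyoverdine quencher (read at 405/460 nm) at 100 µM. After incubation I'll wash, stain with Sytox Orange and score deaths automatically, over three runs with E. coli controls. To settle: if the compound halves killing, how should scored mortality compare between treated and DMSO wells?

The compound is a fluorescence quencher and death is scored by fluorescence, so it is worth asking whether dead worms in treated wells could go dark and be counted as alive. For that to happen, enough compound would have to remain at staining to absorb Sytox Orange's light, quench the bound dye or keep it off nucleic acids.

None of these looks likely. Pyoverdine is read at 405/460 nm, whereas Sytox Orange is excited near 547 nm and emits near 570 nm, where a typical 260 Da molecule absorbs very little. Quenching pyoverdine usually reflects an interaction with that siderophore and implies no general ability to quench dyes. The wash also comes before staining. Even a rough hundredfold dilution would take 100 µM down to about 1 µM, and dead worms stain so much more brightly than live ones that modest dimming would seldom change their classification.

Scored mortality in treated wells should therefore be about half that in DMSO wells. If DMSO gives 60% death, or about 11 of 18 worms, treatment should give about 30%, or 5 to 6 worms. Any background death seen on E. coli will lift the raw ratio slightly above one half, so compare mortality above that baseline. Individual wells will scatter by roughly two worms from counting alone, so average the wells within each run and compare treatments across the three runs.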